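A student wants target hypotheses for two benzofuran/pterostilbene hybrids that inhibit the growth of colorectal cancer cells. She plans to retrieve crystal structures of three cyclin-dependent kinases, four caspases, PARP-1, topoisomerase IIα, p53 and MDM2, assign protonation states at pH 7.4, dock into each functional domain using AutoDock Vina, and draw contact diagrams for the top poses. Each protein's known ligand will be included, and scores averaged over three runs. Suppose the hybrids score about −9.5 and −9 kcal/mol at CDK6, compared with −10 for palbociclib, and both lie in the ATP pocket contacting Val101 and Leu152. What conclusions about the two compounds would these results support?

Since her aim is to generate hypotheses, the docking only needs to show that a target is plausible enough to test. Val101 lies in the CDK6 hinge and Leu152 lines the adenine pocket, so these are sensible contacts for an ATP-competitive ligand.

One concern is that Vina could have placed the compounds incorrectly. That would undermine the hypothesis if the protocol could not handle this pocket at all, but a well-defined kinase site and fairly rigid aromatic ligands make a comparatively favourable case. She is already docking palbociclib, so she can overlay it on its crystallographic pose, with agreement within about 2 Å being reassuring. Even a flipped hybrid pose would alter the contact diagram without changing which experiment comes next.

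The other concern is reading too much into the scores. Vina's affinity errors are roughly 2 kcal/mol, and it tends to reward large hydrophobic molecules. Averaging three runs smooths the search variation without removing that error. The gaps of 0.5 to 1 kcal/mol therefore cannot rank the hybrids or imply potency near palbociclib's, and raw scores across different proteins cannot establish selectivity. This limits the wording of her claim, but it does not defeat her purpose.

The results would support saying that both hybrids can plausibly fit the CDK6 ATP site, in the region palbociclib occupies, and that CDK6 is a reasonable candidate target for each. Whether they actually bind, inhibit the enzyme or slow growth through it remains to be tested. The natural next step is a CDK6/cyclin D kinase assay, followed by looking for reduced Rb phosphorylation and G1 accumulation at the concentrations that inhibit growth.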